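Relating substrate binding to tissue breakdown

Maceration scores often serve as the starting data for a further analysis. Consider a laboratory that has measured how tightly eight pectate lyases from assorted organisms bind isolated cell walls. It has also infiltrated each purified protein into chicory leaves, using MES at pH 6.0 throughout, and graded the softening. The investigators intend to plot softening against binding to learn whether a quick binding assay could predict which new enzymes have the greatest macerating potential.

Any such predictor inherits the faults of its scores. At pH 6.0, a powerful alkaline lyase may appear feeble, so differing optima can create or conceal a correlation.

Establish each enzyme's activity curve between about pH 3.8 and 10 first, using the 235 nm polygalacturonate assay. Transfer each by dialysis into the buffer where it peaks. Holding protein and calcium constant, grade it against a neighboring patch given only that dialysate, and measure binding under the same conditions. The leaf effect is only thinly documented, so plot both the old and new data to see whether the relationship survives.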